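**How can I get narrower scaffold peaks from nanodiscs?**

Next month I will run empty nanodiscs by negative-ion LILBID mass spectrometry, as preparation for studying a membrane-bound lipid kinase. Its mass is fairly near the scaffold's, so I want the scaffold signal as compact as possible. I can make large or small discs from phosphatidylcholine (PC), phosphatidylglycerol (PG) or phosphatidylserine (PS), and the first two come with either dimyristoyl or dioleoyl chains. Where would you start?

**Best answer:** Most people would pick neutral PC and shrink the disc, assuming charged headgroups cling. Smaller discs shed only a few extra dimyristoyl lipids, though, and the bigger gain comes from dimyristoyl PG (DMPG).

In empty discs, peak widths put DMPG at about half the retention of dimyristoyl PC. Dioleoyl PC, PG and PS come out much alike. The best bet is that longer or more unsaturated chains help PG hang on.

Make both dimyristoyl preparations with the same scaffold and check their uniformity by size exclusion. Bring up the laser until you see scaffold monomers with separate lipid adducts, and use that energy for both. Subtract the bare scaffold's half-height width from each monomer's, in daltons, and divide by the lipid mass. That gives a count based on spread.

If the kinase and scaffold masses are nearly identical, you will still need isotope labeling or a different scaffold. Test the kinase's activity and oligomeric state in DMPG, and if both hold up, go with DMPG.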